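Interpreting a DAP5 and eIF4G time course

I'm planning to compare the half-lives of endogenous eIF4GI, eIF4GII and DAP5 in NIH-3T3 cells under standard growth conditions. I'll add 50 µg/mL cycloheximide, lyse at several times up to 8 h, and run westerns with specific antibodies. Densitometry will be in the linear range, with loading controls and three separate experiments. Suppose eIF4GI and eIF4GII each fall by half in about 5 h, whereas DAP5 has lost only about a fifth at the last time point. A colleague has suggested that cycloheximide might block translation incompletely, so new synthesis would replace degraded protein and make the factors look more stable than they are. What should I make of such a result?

The obvious reading is that both eIF4Gs turn over considerably faster than DAP5. Residual synthesis could undo that only if DAP5 kept being made at a large fraction of its normal rate, roughly 70% if its true half-life were also 5 h. Cycloheximide at 50 µg/mL typically leaves only a few percent of translation, and because it blocks elongation, alternative initiation offers DAP5 no escape. A leak that small would shift a 5 h estimate by roughly half an hour at most.

The difference therefore holds. Report half-lives of about 5 h for eIF4GI and eIF4GII, and more than 8 h for DAP5, which never reached half during your chase.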